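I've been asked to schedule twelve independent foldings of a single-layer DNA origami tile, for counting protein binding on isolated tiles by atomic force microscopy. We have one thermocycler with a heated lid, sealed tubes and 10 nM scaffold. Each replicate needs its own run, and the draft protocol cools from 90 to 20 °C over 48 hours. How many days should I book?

Evaporation is the obvious worry, but sealed tubes under a heated lid take care of that. What bothers me is multiplying a generous setting by twelve when nobody has tried less. Processes often have a best dose, beyond which unwanted interactions gain. In yeast, overproducing the receptor for induced protein destruction can weaken depletion, possibly by occupying target and machinery separately.

My overdose would be warm hours. I could book 24 days and get fewer countable tiles for it.

Multilayer origami can fold in 1–4 hours in a narrow window, with longer incubation probably just letting finished pieces associate. I only suspect this for flat tiles, so I'll book a pilot first. After denaturing, I'll follow light scattering at 30 minutes per degree and time the steps where it climbs. I'll run only those, cool quickly to 4 °C, and compare with the draft protocol by gel and imaging. If the tiles are complete and no more clumped, and a run takes about four hours, I'll book six days at two runs daily.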